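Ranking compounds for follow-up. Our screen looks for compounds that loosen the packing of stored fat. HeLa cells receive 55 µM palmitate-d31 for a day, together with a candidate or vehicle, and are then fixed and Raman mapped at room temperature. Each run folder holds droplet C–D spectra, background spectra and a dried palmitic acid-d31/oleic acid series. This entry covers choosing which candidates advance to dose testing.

1. Make new standards from deuterated dipalmitoylphosphatidylcholine (DPPC-d62) and dioleoylphosphatidylcholine (DOPC), at DOPC/DPPC-d62 ratios x = 0–8. Vehicle droplets can resemble almost pure DPPC-d62, an ordered state that the fatty acid series misses.
2. Overlay standards and droplets, because the ranking depends on their matching.
3. Interpolate the normalized standards over 2000–2300 cm⁻¹. Fit each droplet as a scaled standard plus background and a linear baseline, which separates shape from brightness.
4. Advance compounds that raise x beyond replicate scatter, since higher x means more disorder. Treat high values as ties, and flag droplets peaking below DPPC-d62 as out of range.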